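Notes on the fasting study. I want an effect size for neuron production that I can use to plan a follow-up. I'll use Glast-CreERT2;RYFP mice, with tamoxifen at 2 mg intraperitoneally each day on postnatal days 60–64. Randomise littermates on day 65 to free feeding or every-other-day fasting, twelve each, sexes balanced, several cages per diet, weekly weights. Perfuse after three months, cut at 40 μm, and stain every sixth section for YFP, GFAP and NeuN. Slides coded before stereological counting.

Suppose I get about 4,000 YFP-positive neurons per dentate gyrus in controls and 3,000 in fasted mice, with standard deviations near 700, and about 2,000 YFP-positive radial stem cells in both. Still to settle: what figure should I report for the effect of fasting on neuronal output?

Let's start with what we count. A YFP-positive, NeuN-positive cell descends from a recombined cell and has survived until perfusion, so its abundance reflects labelling, production and survival.

Could labelling alone give us this gap? Tamoxifen lingers for a few days into the diet, but all dosing precedes randomisation, so most recombination is under way or complete before the arms differ. If fasting did nothing to output, we would need about a quarter fewer labelled founders, and would expect roughly 1,500 labelled stem cells against 2,000. We see 2,000 in both. Fasting could conceivably preserve just enough stem cells to hide poorer labelling, but that needs two sizeable effects to cancel by coincidence.

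Now we do the arithmetic. The difference is 1,000 neurons, with a standard error of 700 × √(2/12), or about 290. Neurons per labelled stem cell fall from 2.0 to 1.5, the same proportion.

We should report 25% fewer surviving new labelled neurons after three months of fasting, a ratio of 0.75 with a rough 95% interval of 0.63–0.89. That is 1,000 fewer per dentate gyrus (roughly 400–1,600), or a standardised effect of about 1.4. Given that interval, we could prudently size the follow-up for a 15% reduction.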